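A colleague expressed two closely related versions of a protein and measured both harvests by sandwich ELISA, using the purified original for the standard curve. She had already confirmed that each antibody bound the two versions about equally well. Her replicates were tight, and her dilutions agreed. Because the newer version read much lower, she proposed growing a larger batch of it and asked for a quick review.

Calibrate each version against itself before growing more. Testing antibodies singly misses how well captured protein is detected, and capture may alter a distant detection site. Readings can be off as much as fourfold while dilutions still agree.

Purify a little of each version from the same host and process, measure it by A280, and run both dilution series on one plate in sample matrix. Read each harvest from its own curve. Share a standard only if apparent divided by known concentration is acceptably close to one. Scale up only if the shortfall remains.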